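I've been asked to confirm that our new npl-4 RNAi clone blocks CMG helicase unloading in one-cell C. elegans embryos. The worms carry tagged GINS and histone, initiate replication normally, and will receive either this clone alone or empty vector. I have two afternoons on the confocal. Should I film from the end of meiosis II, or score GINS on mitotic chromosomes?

The second option leaves a long stretch unwatched, and anything that came and went during it would escape me. That matters when this assay is used to classify initiation factors. Blocking helicase activation can leave mitotic chromosomes as bare as blocking assembly does, perhaps because idle CMG falls apart. It then takes the early film to show whether GINS ever arrived.

But that ambiguity requires something to interfere with initiation, and I'm depleting no assembly or activation factor. These helicases will form, fire and finish their work. What I'm testing is whether they get removed afterwards, which the early film wouldn't tell me.

I'll score mitosis, then, using histone to find the chromosomes and the same exposure for both groups. A working clone should leave GINS on them, while the empty-vector embryos should have cleared it.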